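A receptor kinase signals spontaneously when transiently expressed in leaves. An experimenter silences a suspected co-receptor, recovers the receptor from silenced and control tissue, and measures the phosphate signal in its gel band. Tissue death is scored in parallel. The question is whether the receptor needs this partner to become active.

The phosphate signal P is proportional to N × f, where N counts receptor molecules and f is their average phosphorylation. Inactivating the receptor's kinase often raises N, yet removing its partner can lower N. Thus neither falling P nor reduced death establishes lower activity per molecule.

A total-protein stain of the same band gives S, proportional to N, so P/S tracks f. Because knockdown may leave too little receptor to measure, also compare dominant-negative and wild-type co-receptor in unsilenced tissue, adjusting inocula to equalise S. Decreases in both P/S and death with the variant indicate a signalling requirement.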